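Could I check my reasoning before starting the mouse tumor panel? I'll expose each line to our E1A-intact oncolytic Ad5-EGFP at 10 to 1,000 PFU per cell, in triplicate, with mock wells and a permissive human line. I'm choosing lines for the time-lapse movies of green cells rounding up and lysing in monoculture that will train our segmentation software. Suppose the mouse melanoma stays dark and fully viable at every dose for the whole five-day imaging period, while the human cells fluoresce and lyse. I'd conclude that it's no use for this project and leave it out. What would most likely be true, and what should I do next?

At 1,000 PFU per cell, essentially every cell should encounter virus, and green, lysing human cells would show that the stock and imaging work. Five days is also ample for a reporter that normally appears within a day or two. Too little virus or time is therefore an unlikely explanation.

That leaves the melanoma itself. It may have little of the CAR receptor that Ad5 uses for attachment. Mouse cells also generally support human adenovirus replication poorly, so if your EGFP depends on late transcription or genome amplification, virus could enter and express early genes while the cells stay dark. Darkness alone wouldn't prove that they were uninfected. Melanin might dim the fluorescence, but it wouldn't explain full viability across a hundredfold dose range.

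Would any of these possibilities change your decision? Silent infection might matter for immune effects in an animal, but your software needs visible green cells rounding and lysing in a dish. Your screen tests exactly that, over the same period as the movies. With thousands of cells per well in triplicate, any event rare enough to escape notice would also be too rare to supply a useful training set.

Most likely the line is poorly permissive to this virus, through restricted entry, a later block or both. I can't tell which from that result, but I'm confident you don't need to know. Run the panel as planned, leave the melanoma out if it behaves that way, and make the movies with the lines that turn green and lyse.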